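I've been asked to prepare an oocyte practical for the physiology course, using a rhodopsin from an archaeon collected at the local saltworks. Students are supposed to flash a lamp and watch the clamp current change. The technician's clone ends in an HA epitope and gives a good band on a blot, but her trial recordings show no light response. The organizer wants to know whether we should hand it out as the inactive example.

Labelling it inactive now could have me teaching a whole class that a working pump doesn't pump. HA is short, but even a short C-terminal tag can eliminate photocurrent, and a band only proves that protein was made.

I'll restore the native ending in one clone. Since that won't cure poor surface delivery, I'll also order a second. It will start with residues 1–105 of the rat gastric H+/K+-ATPase β-subunit and the first ten residues of Coccomyxa rhodopsin. Our protein follows, without any predicted targeting peptide, and then come the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 ER export signal.

Both get tested against the HA clone and a known pump in one frog's oocytes. I'll use about 30 ng of cRNA, wait two to three days at 16°C with 1 µM all-trans-retinal, and record from −120 to +30 mV.

I'm borrowing from a single diatom protein, so only these recordings will tell me whether the fix transfers. If nothing responds, I'll want a separate assay on untagged protein before labelling anything.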